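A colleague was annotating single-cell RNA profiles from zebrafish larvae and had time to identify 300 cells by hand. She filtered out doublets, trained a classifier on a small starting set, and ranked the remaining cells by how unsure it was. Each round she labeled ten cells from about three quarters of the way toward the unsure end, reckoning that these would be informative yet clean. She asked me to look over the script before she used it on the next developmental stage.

I asked her to change the selection rule. On doublet-filtered data, labeling around the 75th uncertainty percentile tends to train a worse classifier than picking at random, so it is no safe middle course. The reason is untested, but that band may miss both the hardest cases and the breadth of a random draw. She should keep her doublet filter, compute entropy, H = −Σ p log₂ p, from each unlabeled cell's class probabilities, label the ten highest, retrain, and repeat. Any suspicious cell can be rejected individually on inspection.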